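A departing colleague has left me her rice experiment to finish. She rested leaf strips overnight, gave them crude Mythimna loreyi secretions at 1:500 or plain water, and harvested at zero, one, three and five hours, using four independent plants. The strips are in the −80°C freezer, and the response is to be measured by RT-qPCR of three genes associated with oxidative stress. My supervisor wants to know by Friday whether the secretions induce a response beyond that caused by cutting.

Crude armyworm secretions on rice strips make me pause. When peroxide is measured with luminol, they suppress the light even at this dilution and can mask the burst. For that assay I would dialyze at 3.5 kDa and use the retained fraction at 1:100.

Here, though, I am measuring transcripts in purified RNA. There is no luminol reaction to suppress, and crude secretions work for gene expression. Her samples are suitable as they are, so I'll follow the ordinary workflow.

First, I'll match each treated sample to the water control from the same plant and harvest time. Both were cut, so that comparison addresses my supervisor's question.

Second, I'll grind the tissue frozen, extract RNA and treat it with DNase, mixing treatments within each extraction batch. After checking purity and integrity, I'll reverse-transcribe equal amounts.

Third, I'll verify that each primer pair gives one product and acceptable efficiency on a dilution series. I'll run the three targets and two reference genes in technical duplicate, including controls without template and without reverse transcriptase. The references need to be steady across treatments and times.

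Fourth, I'll average the duplicates and calculate ΔCt as target Ct minus mean reference Ct. Subtracting the matched water ΔCt from the treated ΔCt gives ΔΔCt. Provided that efficiencies are close to 100%, fold change is 2^(−ΔΔCt). Otherwise I'll use the measured efficiencies.

Fifth, I'll analyze the ΔCt values with treatment, time and their interaction, using plant as a block and adjusting for multiple comparisons. The plants are my biological replicates, however many wells I fill.

For Friday, I'll plot fold changes over time with confidence intervals and describe them as transcriptional responses to whole secretions. I can start the extractions this afternoon.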